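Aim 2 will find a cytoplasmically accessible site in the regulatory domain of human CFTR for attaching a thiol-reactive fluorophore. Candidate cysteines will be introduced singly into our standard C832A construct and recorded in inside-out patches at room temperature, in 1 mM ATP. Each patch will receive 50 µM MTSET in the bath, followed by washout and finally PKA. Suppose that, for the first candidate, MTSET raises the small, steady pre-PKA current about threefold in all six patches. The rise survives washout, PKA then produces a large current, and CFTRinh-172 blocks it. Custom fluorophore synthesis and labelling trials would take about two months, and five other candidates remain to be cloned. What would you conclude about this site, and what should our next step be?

The MTSET enters the bath facing the cytoplasmic side of the patch. Some will hydrolyse, but a threefold rise in all six patches suggests that plenty arrives intact. Its permanent charge makes crossing the membrane unlikely, so an extracellular target is a poor explanation.

It could then bind loosely or react covalently. Loose binding should reverse on washout, whereas your effect persists. A damaged seal could also give a lasting current, but a reproducible rise from a steady baseline argues against that. The PKA response and inhibitor block support healthy patches containing CFTR, although they identify the final current more securely than the earlier one.

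So a thiol has probably been modified, but which one? C832A removes only one of CFTR's eighteen native cysteines. Several of the remaining seventeen lie in cytoplasmic domains, bathed in the same reagent as your introduced residue. Adding a charge at one of them could loosen the restraint on unphosphorylated channels and produce everything you saw, in every patch. That the construct is standard doesn't tell us it ignores MTSET before PKA, when a small absolute increase looks large.

The fluorophore would meet those same cysteines, so you could spend two months pursuing a site that never reacted. Reversal with DTT wouldn't settle this, because it would strip the adduct from either location. The other five candidates would also inherit any background response.

I am fairly confident that you have modified an accessible thiol, but I would not yet assign it to this site. Before ordering the synthesis or cloning further, record about six patches of C832A alone with the identical protocol, applying MTSET before PKA. That should take days. If the parent stays flat and then responds to PKA, proceed with this candidate. If it rises similarly, the result says nothing about your new cysteine, and the background needs fixing before the screen continues.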